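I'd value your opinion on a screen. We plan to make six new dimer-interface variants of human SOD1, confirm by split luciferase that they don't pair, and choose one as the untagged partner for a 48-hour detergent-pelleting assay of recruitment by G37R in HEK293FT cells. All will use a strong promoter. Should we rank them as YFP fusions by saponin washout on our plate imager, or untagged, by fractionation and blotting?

Residual dimerization is what most reviewers would query, and your luciferase step already answers them.

I'd concentrate on the possibility of selecting a tool by one property and then relying on it for another. Breaking an assembly can make its subunits troublesome in ways that only some measurements reveal, and a screen will happily pass any defect that it cannot see. Washout tells you whether a tagged variant is held in the cell, whereas your experiment needs an untagged variant that stays in a detergent supernatant. The imager's winner might pellet spontaneously, and you would blame G37R.

The established monomer, F50E/G51E, has exactly this split character. It is close to native when purified, and its human fluorescent fusions wash out with saponin. Yet untagged, after 48 hours of overexpression in your cell line, it is about as insoluble as the ALS mutant A4V. If lost dimer stabilization is responsible, your variants may follow suit. If those particular substitutions are responsible, they may not, so each needs testing.

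Choose fractionation. Express each variant without G37R, at the level and with the detergent you intend to use, and harvest at 48 hours alongside wild type and A4V. Rank them by pellet signal divided by supernatant signal, and advance only a non-dimerizing variant that scores near wild type. If none qualifies, try lower expression without counting on it. Failing that, give up appearance in the pellet as your measure of recruitment.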